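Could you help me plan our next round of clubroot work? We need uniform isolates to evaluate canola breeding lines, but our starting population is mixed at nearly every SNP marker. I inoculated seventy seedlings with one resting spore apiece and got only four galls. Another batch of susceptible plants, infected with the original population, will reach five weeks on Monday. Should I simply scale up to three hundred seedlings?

Change what you pick instead. Lone spores rarely establish, but the thousands inside one infected host cell usually do. They also tend to give a nearly pure isolate, probably because each cell is dominated by one genotype.

On Monday, confirm that the spores are mature and the galls undecayed, and save tissue for parental DNA. Digest chopped gall in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, shaking gently in darkness at room temperature. Choose sharply outlined cells without leaks or internal boundaries. Pass each through fresh water drops until no free spores remain, since stragglers could restore the mixture.

Vortex each cell gently with small beads in 100 µL of water for about 12 minutes. Apply everything to three six-day-old susceptible seedlings in one pot, and harvest five weeks later.

This approach has had little independent testing, so screen every isolate with your markers and confirm by sequencing to at least 40×. Keep those with about 1% mixed calls or less, and evaluate your lines against several.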